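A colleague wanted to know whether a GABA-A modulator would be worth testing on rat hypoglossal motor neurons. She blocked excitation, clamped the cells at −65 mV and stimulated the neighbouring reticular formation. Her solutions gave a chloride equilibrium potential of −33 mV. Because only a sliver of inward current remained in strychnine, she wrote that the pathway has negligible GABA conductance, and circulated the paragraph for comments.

Dividing the leftover current by the control current is the natural first move, since both receptors pass chloride. However, it gives a conductance share only when their driving forces match. Within one dialysed neuron, the two responses can reverse 10–15 mV apart and up to around 30 mV below the calculated value. Her holding potential could be almost exactly where GABA current vanishes.

She should obtain both current-voltage relations from each neuron and compare their steepness.

1. With caesium and QX-314 in the pipette, apply 800 ms steps from −105 to +15 mV in randomly ordered 10 mV increments. Stimulate at 600 ms, collecting four repeats with 10 seconds between trials.
2. Run the series again in strychnine, and once more with gabazine added to show complete block.
3. Fit a cubic to the surrounding baseline, omitting roughly 100 ms of response, and subtract it to remove voltage-gated current.
4. Average over a fixed interval, such as 4–20 ms after stimulation.
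5. Calculate V = command − junction potential − total current × uncompensated series resistance.
6. Fit splines to allow for rectification. The strychnine curve represents GABA, and control minus strychnine at matched corrected voltages represents glycine.
7. Read each reversal from its zero crossing and each conductance from its slope at −60 mV. Report g_GABA/(g_GABA + g_gly) per neuron, stating the stimulus and interval.

Currents at +10 to +40 mV, well away from both reversals, provide an approximate cross-check. Even slopes can undercount synapses far out on the dendrites.

The reversal gap is not a consistent finding across labs, and it may be absent in these motor neurons. If her zero crossings agree, the original ratio stands. For now, her paragraph can claim only a small current fraction at −65 mV, which is insufficient reason to drop the modulator.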